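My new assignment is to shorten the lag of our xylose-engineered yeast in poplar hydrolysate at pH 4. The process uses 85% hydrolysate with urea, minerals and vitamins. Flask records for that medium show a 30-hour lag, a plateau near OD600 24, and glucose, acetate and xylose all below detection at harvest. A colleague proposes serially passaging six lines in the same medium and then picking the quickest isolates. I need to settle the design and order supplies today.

These yeasts reach xylose only after hexoses and acetate, so passaging selects for its use only if growth lasts that long. When a cheap medium makes cultures stall earlier, evolution can deliver tolerant strains that leave xylose untouched. That is when I would put most lines on yeast extract and screen them back in the process medium.

Our harvest samples contain no detectable xylose, though, and they come from the actual recipe at working strength. Every passage will already include the xylose phase. Extract has no missing phase to restore, and it might favour cells that rely on nutrients we won't supply.

I'll go with my colleague's proposal and order the usual urea, minerals and vitamins for all six lines. I'll transfer as growth levels off and start each flask at OD600 0.1, so that inoculum size doesn't hide sensitivity to inhibitors. Routine sugar assays will tell me whether the cultures keep finishing. At the end, I'll compare isolates in the same medium and take the one with the shortest lag among those that still clear the sugars.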